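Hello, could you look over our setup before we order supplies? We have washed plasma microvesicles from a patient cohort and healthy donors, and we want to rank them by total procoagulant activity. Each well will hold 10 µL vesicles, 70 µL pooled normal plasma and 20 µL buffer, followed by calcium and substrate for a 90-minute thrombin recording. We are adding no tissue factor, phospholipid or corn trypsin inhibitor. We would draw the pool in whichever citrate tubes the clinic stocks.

Add antibodies that block tissue factor pathway inhibitor to your pool, for 15 minutes at 37°C before plating, calibrator wells included. Begin at 100 µg/mL and titrate. Your omissions are sensible, but this inhibitor would still leave the weaker donors with curves that don't finish and duplicates that don't agree, making their ranks unreliable. Also order low-contact-activation tubes, such as Sarstedt Monovette 0.106 M, because untested clinic tubes may make the blank generate thrombin. That advice is less well proven, so pilot the treated pool: buffer should stay flat and healthy vesicles should give complete curves.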